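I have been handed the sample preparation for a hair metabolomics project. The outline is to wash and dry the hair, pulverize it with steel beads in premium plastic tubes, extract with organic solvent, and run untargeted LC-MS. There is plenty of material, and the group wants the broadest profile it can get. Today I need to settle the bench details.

Steel will be striking plastic, and that catches my attention. Even premium tubes get scratched, so solvent added afterward would pick up contaminants. I could filter out their peaks, but I could never retrieve the signals they suppressed.

I will shake the powder, still dry and without beads, into fresh, tared tubes and weigh it before extraction. Some will stay behind, which is fine because I will report intensity per milligram transferred. The evidence here is thin, so I will check the background of milled blanks with and without the tube change.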